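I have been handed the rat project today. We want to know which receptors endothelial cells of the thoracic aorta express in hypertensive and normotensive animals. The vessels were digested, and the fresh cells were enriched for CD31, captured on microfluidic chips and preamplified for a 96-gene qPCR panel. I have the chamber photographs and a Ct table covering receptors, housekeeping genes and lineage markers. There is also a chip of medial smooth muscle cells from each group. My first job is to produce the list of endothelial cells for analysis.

I should judge each candidate's Myh11 by how it compares with real smooth muscle, then confirm identity with other genes from both lineages. My instinct was to delete anything Myh11-positive, but preamplification makes traces detectable. Fresh mouse aortic endothelial cells can all carry a little, and if rat cells do too, that rule will leave me nothing. The mouse evidence is thin, so I need to see the pattern here before relaxing anything.

I will first check that the rat assays span introns, since genomic DNA in the lysate could make any cell positive. I will keep chambers showing one cell with both Gapdh and Hprt. Expression is 2^(LoD − Ct), using a detection limit of 24 unless ours differs, and zero for undetected reactions.

Then comes the plot that decides it, with Myh11 in Cdh5-positive candidates beside the medial cells. If most candidates are negative, strict exclusion will do. If nearly all are weakly positive, I need a cutoff, and any at muscle strength are probably contaminants or doublets. I will start halfway between the two median Cts, provided that lands in a clear gap. Candidates with a higher Ct or no signal stay, and those in any overlap get flagged as ambiguous.

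The retained cells should generally have Gpr116 and Eltd1, with little or no Lgr6 and Mrgprf. Those are mouse markers, so I must check that they separate the rat populations. Both sets at strength would suggest a doublet. Ptprc can remain a yes-or-no exclusion if it has no general background.

Finally, I will count losses by marker and group, check the cutoff separately in hypertensive animals, and rerun with it moved one or two cycles each way. Receptors that follow residual Myh11 are suspect. I cannot tell whether the trace is transcribed or carried over, so I will not call it a mesenchymal transition.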